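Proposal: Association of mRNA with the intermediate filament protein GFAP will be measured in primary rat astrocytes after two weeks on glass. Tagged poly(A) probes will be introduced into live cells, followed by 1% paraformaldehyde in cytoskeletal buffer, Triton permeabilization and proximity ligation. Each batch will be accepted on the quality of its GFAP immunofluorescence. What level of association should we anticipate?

Review: The batches will be approved by a simpler assay than the one that supplies the data. Such a check misses anything that harms only the more demanding assay, and joining two labels enzymatically asks more of a specimen than binding an antibody does.

Vimentin, a relative of GFAP, shows this gap. Its staining looks similar after paraformaldehyde or methanol, yet its ligation signal with mRNA is lower after paraformaldehyde, cytoskeletal buffer notwithstanding. The reason may be crosslinking. I can't predict a figure for GFAP, but I suspect that this one would be too low, with every batch passing inspection.

Please add a pilot. Hybridization precedes fixation, so the protein's needs can govern the choice. Set the proposed method beside 10 minutes of cold methanol and 2 minutes of acetone, with about 30 cells per arm and an independent repeat. Include untagged probes in both arms, and a validated means of disrupting GFAP filaments. Methanol doesn't detectably reduce probe volume in the vimentin assay, but verify that in astrocytes. Keep whichever method gives more specific puncta per probe volume with RNA and filaments intact.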